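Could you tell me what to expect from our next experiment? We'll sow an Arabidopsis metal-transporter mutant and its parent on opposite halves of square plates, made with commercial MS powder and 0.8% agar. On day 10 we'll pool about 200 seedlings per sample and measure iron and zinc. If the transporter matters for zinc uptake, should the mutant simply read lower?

Most people would worry about variation between plates, but sowing both lines on each takes care of that.

I would look at the ready-made powder. Manufactured materials can carry more than their names imply, and the effects get assigned to the biology. Unwashed algal powders, for example, can seem unduly toxic to cultured cells, possibly because of dried residues from cultivation.

Your powder may carry citrate. Standard MS has none, but one product has 50 µM. Citrate can lower seedling iron, and can leave a susceptible mutant with about half its control's zinc at an age when they would otherwise match. The evidence is narrow, so I can't predict your line. A low reading could depend on your supplier, though, and shared plates won't cancel a response peculiar to one genotype.

Prepare the baseline from individual salts, then add citrate at 0, 50 and 100 µM, keeping pH at 5.7. Grow three replicates on each and compare mutant-to-parent ratios. A steady ratio suggests that citrate matters little, while a gap that appears only with citrate should be reported as a conditional phenotype.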